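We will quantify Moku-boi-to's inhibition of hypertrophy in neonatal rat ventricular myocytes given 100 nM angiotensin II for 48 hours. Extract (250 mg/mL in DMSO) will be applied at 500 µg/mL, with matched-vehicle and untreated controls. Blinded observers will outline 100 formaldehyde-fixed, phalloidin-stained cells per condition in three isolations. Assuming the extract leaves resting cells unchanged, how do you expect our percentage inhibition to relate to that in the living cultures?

Outlining fixed, phalloidin-stained cells works best on firmly attached, well-spread cells whose actin extends close to the edge. It relies on fixation preserving the footprint, on the stain revealing the boundary and on the right cells being recognizable. Cultured neonatal ventricular myocytes generally meet these conditions.

The first possible distortion is shrinkage or contraction during fixation. Percentage inhibition is the area with angiotensin II alone minus the area with angiotensin II plus extract, divided by the increase that angiotensin II produces over control. Any common proportional shrinkage cancels. For illustration, living areas of 100, 150 and 120 give 60% inhibition, and so do fixed areas of 90, 135 and 108. Shifting that result by ten points would require the extract-treated cells alone to lose about another 4% of their area. Formaldehyde changes the footprint of anchored cells little to begin with, so a selective effect of that size is unlikely.

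A second concern is that angiotensin II organizes and brightens actin, which might make cells look larger. This would matter more for an intensity threshold than for manual outlining, since cortical actin marks the edge even in resting cells. The extract is assumed not to shrink resting cells, and its 0.2% DMSO is matched by the vehicle control.

Finally, phalloidin also stains fibroblasts. Including many of them could distort the ratio, but myocytes are usually distinguishable by their striated myofibrils, so occasional misidentification should have little effect in an ordinary enriched preparation.

The percentage inhibition in the fixed cells should therefore be approximately the same as that in the living cultures, with no correction needed, even if absolute areas are slightly smaller. It should be reported as inhibition of the angiotensin II-induced increase in projected cell area.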